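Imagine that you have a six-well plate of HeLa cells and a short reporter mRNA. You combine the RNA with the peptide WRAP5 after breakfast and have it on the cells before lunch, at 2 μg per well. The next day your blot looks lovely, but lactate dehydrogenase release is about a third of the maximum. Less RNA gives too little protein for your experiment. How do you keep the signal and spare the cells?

Try making the particles a month earlier. We tend to assume that storage only costs potency, but these particles can grow gentler and still express well, possibly because free peptide declines. Mix 3 nmol of WRAP5 per microgram of mRNA, and refrigerate the assembled particles at 4 °C for 30–90 days. The evidence is slim, so run them beside fresh ones on the same plate and blot. Choose the older batch if leakage drops and you still get enough protein. If both leakage and expression vanish, suspect that you have lost material.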